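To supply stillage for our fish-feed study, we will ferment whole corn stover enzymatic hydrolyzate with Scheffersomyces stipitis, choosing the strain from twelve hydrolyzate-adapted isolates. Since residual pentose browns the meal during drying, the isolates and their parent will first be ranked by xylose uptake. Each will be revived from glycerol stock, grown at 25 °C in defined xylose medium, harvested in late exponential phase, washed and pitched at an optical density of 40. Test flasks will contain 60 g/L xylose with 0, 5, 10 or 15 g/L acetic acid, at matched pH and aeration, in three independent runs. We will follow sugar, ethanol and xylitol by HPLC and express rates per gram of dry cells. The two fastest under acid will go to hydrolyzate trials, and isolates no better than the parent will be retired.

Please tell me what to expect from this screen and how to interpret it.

Xylose-grown cells pitched this densely should start fermenting almost at once. Uptake will probably fall as acetic acid rises, with the best separation at 10 or 15 g/L, depending on pH. Matched pH and aeration deal with the obvious artefacts from undissociated acid and oxygen supply, and dry-weight normalization handles differences in cell size. The lack of furans and phenolics troubles me little, since the hydrolyzate trials will supply them.

The lack of glucose troubles me more. Whole stover enzymatic hydrolyzate normally contains more glucose than xylose, and S. stipitis consumes it first, repressing its xylose pathway. The cells must then induce that pathway amid accumulated ethanol and acetic acid, with little oxygen. They can lag or stall at this point, leaving exactly the pentose that browns your meal. Your cells arrive fully induced and never have to make that switch.

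The screen could therefore give a reproducible ranking of acid tolerance that poorly predicts residual xylose. An isolate whose adaptation improved the transition might look no better than the parent and be retired, and hydrolyzate trials on the two winners would never reveal the loss. I cannot say how far the order would change, but the risk seems substantial for isolates adapted in hydrolyzate.

Before running it, I would add glucose to the test flasks at the concentration in your hydrolyzate, keeping the acid series and replication. Then rank on xylose remaining at your intended harvest time, using the lag and specific uptake after glucose runs out to explain the differences. Advance the two that leave least under acid, and retire only those that fail to beat the parent on that measure.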